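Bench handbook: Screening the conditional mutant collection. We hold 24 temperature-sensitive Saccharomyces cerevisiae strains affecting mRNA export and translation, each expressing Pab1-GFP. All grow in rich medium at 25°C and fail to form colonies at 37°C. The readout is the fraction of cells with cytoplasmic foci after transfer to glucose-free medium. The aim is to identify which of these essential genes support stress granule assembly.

The customary hour at 37°C can itself inhibit granule assembly, creating false hits against unheated controls and masking real ones against heated controls.

1. Pilot wild type with holds of 0, 10, 20, 30 and 60 minutes, because the timings rest on one laboratory's work. Accept only holds that roughly preserve induction, meaning percent starved cells with foci minus percent fed cells with foci.
2. Split mid-log cultures. Keep half at 25°C and give half **10 minutes in glucose medium prewarmed to 37°C**. Prewarming makes a brief shift effective.
3. Wash into medium with or without glucose, maintaining each temperature to limit protein recovery. Image after 10 minutes.
4. If wild-type foci are scarce, reduce the heat. Extra starvation may allow granules to disperse.
5. Count at least 100 cells blind in each of three biological replicates. Call hits where shifting lowers induction much more than in wild type, which allows for heat's own effect.
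6. Retest negatives after an hour at 33°C and verify inactivation, since some alleles withstand brief shifts.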